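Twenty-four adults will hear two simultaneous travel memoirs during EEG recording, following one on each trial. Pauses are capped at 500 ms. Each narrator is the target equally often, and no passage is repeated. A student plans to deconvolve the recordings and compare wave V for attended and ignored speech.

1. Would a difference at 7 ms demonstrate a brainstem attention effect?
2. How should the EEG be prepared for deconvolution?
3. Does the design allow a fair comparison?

1. It would not. Even these shortened pauses evoke attention-dependent cortical offset and onset responses. Deconvolution smears them across zero lag, putting identical brainstem peaks on different baselines.

2. After filtering, zero the EEG wherever either narrator is silent for over 490 ms, even if the other continues. Preserve timing, use this EEG for both responses, and check that the baselines agree at negative lags.

3. It does not, because stories from one narrator can evoke different response sizes. Present each passage once attended and once ignored, counterbalancing order.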